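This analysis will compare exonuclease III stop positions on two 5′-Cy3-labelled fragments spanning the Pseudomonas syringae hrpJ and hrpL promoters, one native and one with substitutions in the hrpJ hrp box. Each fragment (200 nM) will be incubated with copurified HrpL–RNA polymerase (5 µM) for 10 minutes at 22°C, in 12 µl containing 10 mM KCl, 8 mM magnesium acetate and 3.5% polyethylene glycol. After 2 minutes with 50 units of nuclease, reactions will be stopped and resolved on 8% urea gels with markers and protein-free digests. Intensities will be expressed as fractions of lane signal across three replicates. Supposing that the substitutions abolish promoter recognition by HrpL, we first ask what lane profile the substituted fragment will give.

The substituted fragment should lose the HrpL-dependent stop at the hrpJ promoter and give a profile broadly like its protein-free digest, with signal shifted into shorter products. Exonuclease III digests from the 3′ end, so a discrete stop requires a complex held at a fixed position. A 25-fold polymerase excess in low salt will allow nonspecific binding, which may leave some smear or undigested DNA. However, that binding is shared by both fragments and should not produce a sharp boundary at the hrp box. A band reproducibly enriched in the native lane, as a fraction of lane signal, over both substituted and protein-free lanes will therefore be assigned to promoter-bound HrpL–polymerase.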